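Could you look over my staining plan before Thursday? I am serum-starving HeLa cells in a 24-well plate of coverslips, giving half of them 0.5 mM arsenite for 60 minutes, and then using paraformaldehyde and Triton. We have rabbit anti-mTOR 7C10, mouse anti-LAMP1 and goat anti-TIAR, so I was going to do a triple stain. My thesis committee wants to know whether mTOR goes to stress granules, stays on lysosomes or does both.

Different mTOR antibodies reveal different pools of the protein. After arsenite, Cell Signaling 7C10 shows the lysosomal pool, so your triple stain could leave the granules blank even with mTOR in them. The change that matters most is adding a second mTOR antibody.

1. Obtain one that stains mTOR in granules, such as Santa Cruz sc-1549-R. If you cannot get it, screen antibodies against different epitopes on arsenite-treated cells. Keep 7C10, because the granule antibody alone could suggest that lysosomes have emptied.

2. Plate duplicate coverslips for both untreated and stressed cells. Give one 7C10 and its twin sc-1549-R, since an anti-rabbit secondary would recognize both. Your LAMP1 and TIAR antibodies can go on each.

3. Stain a further pair for Raptor with the markers. Expect arsenite to move it from lysosomes into granules while 7C10 staining stays behind. You therefore cannot call the lysosomal signal intact mTORC1.

4. Make LAMP1 and TIAR masks, and divide the mean signal in each by that in nearby cytoplasm. Report each antibody separately. Their relative brightness cannot tell you how total mTOR is divided.

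5. Check the response. Expect mTOR-positive lysosomes to cluster beside the nucleus in roughly four fifths of stressed cells and a fifth of untreated ones. Granules lie outside those clusters, so assign every bright spot by its marker. If they contain Raptor without visible mTOR, question the mTOR antibody first.

6. Knock down mTOR and confirm that both signals fade, especially in granules. This tests what you see, but cannot uncover what an antibody misses. As another check, RagA and RagB depletion should make lysosomal staining diffuse.

Tell your committee that the evidence for this selectivity is qualitative. Epitope accessibility is an untested explanation, and cross-reactivity is not fully excluded. Recheck the patterns if you change cells, stress or fixative.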